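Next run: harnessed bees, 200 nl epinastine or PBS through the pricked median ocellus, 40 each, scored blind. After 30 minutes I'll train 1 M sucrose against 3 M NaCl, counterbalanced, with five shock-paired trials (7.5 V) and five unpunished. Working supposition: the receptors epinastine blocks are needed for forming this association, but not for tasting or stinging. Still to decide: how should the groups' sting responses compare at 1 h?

We can start by sketching four bars: responses to the punished and unpunished tastants, for PBS and for epinastine. Associative memory is the gap within each pair, so we need to know whether anything besides receptor blockade could change that gap between groups.

The obvious candidate is the injection. Pricking the ocellus and adding 200 nl could disturb tasting or learning, but both groups get the same wound, volume and wait. That cost should be shared, provided the drug is made up in the same PBS at matched pH. It would spoil the comparison if it were severe enough to stop the controls learning, which is unlikely with this routine delivery route and would be visible in their responses.

What might not cancel is the drug's effect on performance, since it may still be present at the test. A bee that cannot taste or sting would look as though she had not learned. Our supposition excludes that explanation for these receptors, and normal sting responses to the shock would check the motor side. Persistent drug does mean that this experiment alone would not separate formation from retrieval, but that doesn't change the prediction. Unequal innate responses to sucrose and salt are handled by counterbalancing.

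So, with an effective dose, we expect PBS bees at 1 h to extend the sting more to the punished tastant than to the unpunished one, whichever solution was punished. Epinastine bees should show a much smaller gap, or none if blockade is complete, mainly through fewer responses to the punished tastant. They need not fall to zero, because unlearned responses and sensitisation may remain, and their shock reflex should be intact. Although epinastine is mainly used against octopamine receptors, usually associated with reward, our supposition makes its targets necessary here. The comparison to test is the treatment-by-stimulus interaction.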